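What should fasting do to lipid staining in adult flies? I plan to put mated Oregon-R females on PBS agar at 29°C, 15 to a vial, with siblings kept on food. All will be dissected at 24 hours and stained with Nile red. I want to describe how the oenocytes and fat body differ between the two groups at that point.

Expect more lipid in the oenocytes of the fasted flies, and the beginnings of a loss from the fat body.

Your medium does withhold more than calories, and a deprivation that changes several things can kill before the resource of interest runs out. On PBS agar, flies can die earlier than their reserves require, so survival understates endurance and late lipid changes go unseen.

For that to mislead you, however, death must either be your measurement or cut your sampling short. You collect everything at 24 hours, whereas females normally last a few days on this medium, and you infer nothing about how long they could have lived. PBS agar is suitable for such an acute response. Go ahead, staining both groups together and imaging them with identical settings.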